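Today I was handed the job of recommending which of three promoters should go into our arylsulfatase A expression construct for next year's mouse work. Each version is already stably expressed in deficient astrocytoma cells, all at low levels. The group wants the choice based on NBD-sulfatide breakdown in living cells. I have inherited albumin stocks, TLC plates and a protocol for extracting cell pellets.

My recommendation will only be useful if I can distinguish three weak activities. With little substrate going in and most product leaving the cells, pellets from albumin-loaded dishes could all look blank. I would be ranking noise.

So I need more substrate inside. Being anionic, sulfatide can ride on a cationic reagent just as DNA does. I will dissolve 5 nmol in 1.5 µL methanol and mix it with 1.5 µL FuGENE HD for each 35 mm dish. I am hoping for three- to fourfold better loading. Support for that number is slim, so I will first check viability and protein-normalized uptake next to albumin.

I also need to catch what comes out. After 6 hours at 37 °C and a wash, I will chase for 18 hours and keep the medium. That goes onto conditioned C18, followed by 4 mM HCl and elution in chloroform/methanol (1:1), then drying and TLC.

I will rank promoters by released product per milligram of protein, checking for comparable loading and a galactosylceramide band. The deficient parent should release almost no product, which gives me my baseline.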